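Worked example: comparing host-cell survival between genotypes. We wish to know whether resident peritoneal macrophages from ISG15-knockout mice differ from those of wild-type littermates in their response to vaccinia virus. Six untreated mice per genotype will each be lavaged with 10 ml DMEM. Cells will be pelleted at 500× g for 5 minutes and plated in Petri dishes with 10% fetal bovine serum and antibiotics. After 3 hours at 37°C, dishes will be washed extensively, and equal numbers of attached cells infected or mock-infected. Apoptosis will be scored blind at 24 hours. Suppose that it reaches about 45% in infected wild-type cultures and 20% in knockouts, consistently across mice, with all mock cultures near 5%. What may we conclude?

Begin with the mock cultures. Both genotypes sit near 5%, so isolation and culture alone cause little apoptosis in either. Infection adds about 40 percentage points in wild-type cultures and 15 in knockouts. The mouse is the unit of replication, and the gap is consistent across six per genotype, with littermate controls and blind scoring.

Adherence enriches macrophages without fully purifying them, so could the knockout dishes simply contain more of some other cell type? Suppose that knockout macrophages really died at the wild-type rate of 45%, while contaminating cells stayed at 5%. Those contaminants would have to make up roughly 60% of the culture to bring the total down to 20%. The mice are untreated, most lavage lymphocytes are removed by extensive washing, and the attached cells in both groups will be predominantly macrophages. A modest difference in purity cannot account for this gap.

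We may conclude that resident peritoneal macrophages from ISG15-knockout mice undergo substantially less apoptosis 24 hours after vaccinia infection than those from wild-type littermates, about 20% versus 45%. ISG15 thus contributes, directly or indirectly, to the apoptotic response under these conditions.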